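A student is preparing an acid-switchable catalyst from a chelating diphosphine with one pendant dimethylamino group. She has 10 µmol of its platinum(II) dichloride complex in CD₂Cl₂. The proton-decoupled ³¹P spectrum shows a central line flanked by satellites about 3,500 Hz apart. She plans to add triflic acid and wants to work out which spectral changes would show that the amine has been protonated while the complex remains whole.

Satellites arise because about a third of platinum nuclei are ¹⁹⁵Pt, which has spin one-half. Phosphorus bonded to that isotope gives a doublet, while the remaining molecules give the central line. The coupling travels through the bond, so a large satellite separation shows that the bond persists.

An added proton could end up in two places. The amine has a free lone pair and can accept it immediately. Phosphorus has given its lone pair to the metal and can accept a proton only after letting go. Protonation at phosphorus therefore needs a bond that breaks readily and a favorable destination for the metal.

Phosphine silver chloride complexes meet both conditions, since silver is labile and AgCl precipitates. For them, triflic acid can strip the metal, and cold HCl is preferable because chloride apparently stabilizes the bound silver. Here the metal is chelated platinum(II), which releases phosphines very reluctantly and has no comparable precipitation route. The amine is the available base, and the student's plan is sound.

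The steps follow from this reasoning.

1. Record ¹H and ³¹P references at the intended measurement temperature, because shifts vary with temperature.
2. Calculate one equivalent of acid. At 150 g/mol, 10 µmol is 1.5 mg, or about 0.9 µL at a density of 1.7 g/mL.
3. Add it to the chilled sample, mix, and repeat the spectra.
4. Look for an N–H resonance and a downfield N-methyl signal. If exchange broadens the N–H, cool further, then confirm it by ¹H–¹⁵N HSQC.
5. Measure the coupling as J = Δδ × ν, where Δδ is the satellite separation in ppm and ν is the ³¹P frequency in MHz. This gives J in hertz.

An N–H correlation together with a platinum coupling close to its original value establishes the intact ammonium complex.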